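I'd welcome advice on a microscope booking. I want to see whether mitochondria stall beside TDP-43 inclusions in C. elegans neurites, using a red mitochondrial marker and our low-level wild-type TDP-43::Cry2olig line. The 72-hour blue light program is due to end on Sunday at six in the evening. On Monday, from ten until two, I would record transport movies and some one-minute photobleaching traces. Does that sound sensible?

Shift the whole program so it ends at ten on Monday. These inclusions fade away after about twelve hours of darkness, and you would arrive at sixteen. Brief photobleaching gives no warning, as they look immobile throughout the first six hours. Experience differs from lab to lab, so first tally inclusions over a standard neurite length at 0, 4, 6, 12 and 24 dark hours, using fresh animals and unilluminated siblings each time. Then film from lights-off until two, stopping earlier if your tallies require it.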